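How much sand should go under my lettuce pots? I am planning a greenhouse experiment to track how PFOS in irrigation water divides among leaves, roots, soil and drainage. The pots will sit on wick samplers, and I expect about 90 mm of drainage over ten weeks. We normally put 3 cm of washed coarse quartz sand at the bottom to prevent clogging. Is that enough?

Leave the sand out, and support the soil on fine stainless mesh over a perforated plate, keeping contact with the wick. Drained sand holds PFOS at its air-water interfaces, so your drainage share would look falsely small.

The drainage needed for breakthrough is thickness × (water content + K × interfacial area), where K is the interfacial partition coefficient. Starting values for dilute PFOS give 3 cm × (0.07 + 0.15 cm × 43 cm⁻¹), or nearly 200 mm. You expect only 90 mm, and the delay should stay below roughly a tenth of that. These inputs are uncertain severalfold, but even K = 0.03 cm gives about 40 mm.

The mesh arrangement has not been validated, so compare PFOS and bromide breakthrough through a spare base at your real watering rate. Pouring litres through can give misleadingly good recovery. Avoid packing the pots saturated. If clogging forces you to use a bed, choose minimal coarse gravel. At harvest, extract it with its pore water and count that PFOS as having left the soil.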